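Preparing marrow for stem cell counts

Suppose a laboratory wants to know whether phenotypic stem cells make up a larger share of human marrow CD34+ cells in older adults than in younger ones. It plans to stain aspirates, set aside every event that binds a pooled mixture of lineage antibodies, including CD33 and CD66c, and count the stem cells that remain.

Such a count misses any stem cell that binds the mixture. In second-trimester fetal liver, CD33 and CD66c each mark many CD34+ cells, possibly including stem cells, so their expression should be checked in marrow.

Give each antibody its own channel and set fluorescence-minus-one thresholds on marrow. Then measure how many live CD34+CD38−CD45RA−CD90+CD49f+ cells they would exclude, singly and together, in both age groups. Exclusion requires a negligible loss, confirmed in another donor and by recovery from a small trial depletion. Without that evidence, omit both antibodies from the pool.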